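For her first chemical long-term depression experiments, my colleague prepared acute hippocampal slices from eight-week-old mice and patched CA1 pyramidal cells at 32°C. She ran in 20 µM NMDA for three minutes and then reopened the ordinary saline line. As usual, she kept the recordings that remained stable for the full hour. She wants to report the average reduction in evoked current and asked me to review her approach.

Her stability filter may select resistant neurons. Even this brief exposure can leave cells permanently depolarized, probably because NMDA outlasts the rinse. How often is unknown, so she should count such cells among her rejected recordings. In new experiments, she should use saline containing 1.3 mM magnesium and 1 mmol/L ascorbate, and have 100 µM APV reach the chamber just as NMDA delivery ends. Five minutes of this antagonist, followed by saline, stops the stimulus while still allowing depression. She should compare the result with equally long recordings given only APV.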